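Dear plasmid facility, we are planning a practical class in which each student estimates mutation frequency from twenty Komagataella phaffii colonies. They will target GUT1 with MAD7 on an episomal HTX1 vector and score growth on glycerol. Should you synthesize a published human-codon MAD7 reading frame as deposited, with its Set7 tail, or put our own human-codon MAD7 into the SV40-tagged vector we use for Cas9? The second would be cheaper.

Thank you for including the construct details. One route preserves a combination that has worked, while the other assembles pieces with separate histories. Pieces that succeed apart need not succeed together, because the value of a tag can change with the protein and even with the DNA encoding it.

The cheaper route would give MAD7 a nuclear localization signal whose credentials come from Cas9. In this yeast, that combination usually yields almost no mutants, for reasons still unknown. At 4% editing, nearly half your students would find none among their twenty colonies, and might conclude that they had botched the transformation.

Please take the first route. The Set7 tail is a localization signal from K. phaffii itself, and it makes human-codon MAD7 far more effective than SV40 does. Simply attaching it to your own gene would be a gamble, though, because synonymous human-codon versions with that tail edit as few as a fifth of colonies or as many as nine-tenths.

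Send us the exact sequence of a version validated at the high end. We will order it with vendor optimization switched off, keeping the Set7 signal in frame and the stop codon after it. Before term, score 40–70 colonies and sequence several, then set the students' colony count from the fraction you measure.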